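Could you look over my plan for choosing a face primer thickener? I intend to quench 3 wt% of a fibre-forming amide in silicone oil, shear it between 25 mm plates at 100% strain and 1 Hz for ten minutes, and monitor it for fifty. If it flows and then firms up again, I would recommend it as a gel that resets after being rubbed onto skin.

Add a harsher run. Your kind of gel can flow at 100% and recover almost completely, yet regain merely a tenth or so of its measured G′ after sustained 700% strain. Flow alone does not make a test demanding.

Use fresh duplicates at 100% and at a strain representing rubbing, trying 700% if you have no estimate. Keep your timings for both, and monitor at the same linear strain. Report each as 100 × recovered G′ / initial G′. Hold your recommendation until you have both figures and have checked recovery after real spreading.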